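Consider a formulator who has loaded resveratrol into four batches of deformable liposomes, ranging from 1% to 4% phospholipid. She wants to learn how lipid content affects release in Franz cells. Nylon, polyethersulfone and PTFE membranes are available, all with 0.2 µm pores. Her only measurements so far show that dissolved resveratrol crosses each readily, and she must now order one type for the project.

Run all four batches on all three membranes, and never drop the 4% batch. Vesicles can associate with a membrane and imitate sustained release, sometimes slowing a lipid-rich batch severalfold while solution and lean batches look normal. Choosing the widest gap between solution and liposomes would reward that interference.

Presoak the membranes in receptor medium, use about six replicates, and include equally concentrated resveratrol in the batches' solvent. Sample for about eight hours. Plot cumulative release per area, corrected for withdrawn samples, against square-root time. Take the linear slope as the rate and the squared horizontal intercept as the lag. Cut up each used membrane, sonicate it in ethanol for 15 minutes and assay the extract.

For each donor, calculate rate ratios between membranes with confidence intervals. Reversed rankings, or ratios shifting with composition beyond replicate scatter, implicate at least one membrane. Reject any that combines slower release, longer lag and greater retention. Finally, check the receptor for lipid, since vesicle passage or disruption can make a fast membrane misleading too.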